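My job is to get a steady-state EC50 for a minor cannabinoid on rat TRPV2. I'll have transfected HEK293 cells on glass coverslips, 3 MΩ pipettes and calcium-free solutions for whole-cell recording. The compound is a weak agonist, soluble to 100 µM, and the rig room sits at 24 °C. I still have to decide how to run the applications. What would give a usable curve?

I need an endpoint from a system that I can only push gently. That raises two separate questions: will the response be big enough, and will it finish while I'm watching? Solving only the first gives a clear signal that is read too early.

Since solubility rules out more drug, my instinct is to sensitize the channel. Prior heat activation does that well. But at room temperature a weak cannabinoid's current can remain nowhere near level after several minutes, even then. I'd be tempted to move on, record too little at each step, and report a potency that depended on my patience. I can't reason out the cure, because the mechanism isn't known. Empirically, warmth alone only about doubles a tiny current, whereas priming and warmth together make a curve measurable.

I'll therefore use both, on one cell per coverslip, because the neighbors get heated too. Holding at −70 mV with no agonist, I'll ramp once to about 60 °C at 5 °C/s. Then I'll keep the perfusate at a subthreshold 42 °C, record a baseline to subtract, and give 10, 30, 60 and 100 µM. The evidence covers just one agonist, so I'll accept each point only once its trace is flat.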